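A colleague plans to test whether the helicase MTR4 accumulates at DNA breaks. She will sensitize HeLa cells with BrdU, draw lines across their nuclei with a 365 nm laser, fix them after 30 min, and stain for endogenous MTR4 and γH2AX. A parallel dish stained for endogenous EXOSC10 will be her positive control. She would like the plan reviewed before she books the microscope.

Sensitizing, irradiating and staining is the standard routine, but it could leave her without a readable positive control. HeLa nucleoli hold so much of the EXOSC10 that its stripes are difficult to image. An hour in 40 nM actinomycin D before irradiation moves the protein into the nucleoplasm and makes its stripes more prominent. She should pretreat the control dish this way and keep the concentration low. That dose acts preferentially on RNA polymerase I, whereas doses that inhibit polymerase II impair EXOSC10 recruitment.

MTR4 is also found in nucleoli, but whether it benefits has to be tested. She should irradiate a vehicle dish and a pretreated dish, fix both at 30 min, and image MTR4 and γH2AX at identical settings, with unirradiated neighbours in view. Clear MTR4 stripes in vehicle would make the drug unnecessary for that protein. Otherwise, she can adopt it if it improves the stripes without increasing γH2AX, and describe the result as recruitment in pretreated cells.

I recommend booking the session with a pretreated EXOSC10 control and that pair of MTR4 dishes.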